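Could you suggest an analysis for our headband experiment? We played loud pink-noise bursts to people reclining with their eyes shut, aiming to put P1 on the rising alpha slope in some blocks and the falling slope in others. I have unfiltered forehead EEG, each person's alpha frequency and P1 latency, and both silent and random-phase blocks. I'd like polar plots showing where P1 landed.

Make those plots with a causal estimator. After zero-phase filtering, your two block types could be half a cycle apart at onset yet almost overlap 60 ms later, probably because the subsequent evoked waves spread backward. A good onset plot cannot exclude this, and the overlap would not show that the headband missed.

First, cut two raw windows per trial, one ending at onset and one at P1.

Next, apply the endpoint-corrected Hilbert transform to each. Take the FFT, remove negative frequencies and double positive ones. Multiply by the complex response of a causal filter passing 0.75 to 1.25 times that person's alpha frequency. Invert and keep the last angle.

Score the headband at onset by averaging exp(i × (measured − target)), in radians. A small angle and a length near 0.9 are good, though reusing the trigger's algorithm flatters both.

Then plot the P1 angles, expecting roughly opposite clusters. Given filter lag, they show the earlier rhythm's course without proving that the burst left it undisturbed.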